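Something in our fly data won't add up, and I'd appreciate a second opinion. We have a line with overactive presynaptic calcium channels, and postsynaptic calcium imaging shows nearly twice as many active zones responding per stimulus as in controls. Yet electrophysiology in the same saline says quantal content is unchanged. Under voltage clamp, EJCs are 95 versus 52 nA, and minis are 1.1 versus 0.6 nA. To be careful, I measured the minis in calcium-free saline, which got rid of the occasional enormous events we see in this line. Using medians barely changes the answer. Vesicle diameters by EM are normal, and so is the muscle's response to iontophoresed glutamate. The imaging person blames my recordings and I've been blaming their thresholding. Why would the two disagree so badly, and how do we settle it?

My bet is that release really is higher and the mutant mini overestimates the evoked quantum. Your EJC rises 1.8-fold, matching the imaging, and only dividing by the mini removes that effect.

With overactive calcium channels, minis can stay enlarged even after calcium-free saline, TTX or BAPTA-AM removes the giants, probably because many still contain several vesicles. Medians won't help if compound events are common. The evidence for this is indirect, so look for notched rises and a peak near 0.6 nA, and check that noisier mutant recordings aren't hiding small events.

To settle it, measure the unit from evoked responses. Without TTX, lower calcium separately for each genotype until about 80% of stimuli fail, leaving mostly single-vesicle successes. Start near 0.14 mM, though the mutant may need 0.1 mM or less. Stimulate well above threshold and collect about 100 successes at the expected latency. The histogram's first peak above the failures is your unit, and it should stay put as calcium falls further.

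As a check, the natural log of trials divided by failures gives quantal content at that calcium, and the mean EJC, including failures, divided by that should match the peak. A mutant unit near 0.6 nA supports the imaging, while 1.1 nA supports your calculation.

Single quanta could really be larger, since normal diameter doesn't establish glutamate content and iontophoresis can miss local receptor changes. Brighter events would then cross the imaging threshold more often. That predicts brighter single-site flashes in the mutant and a genotype difference that shrinks as the threshold drops, which you can check blind in existing movies. If it's ambiguous, image and record simultaneously to match currents to single-site flashes.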